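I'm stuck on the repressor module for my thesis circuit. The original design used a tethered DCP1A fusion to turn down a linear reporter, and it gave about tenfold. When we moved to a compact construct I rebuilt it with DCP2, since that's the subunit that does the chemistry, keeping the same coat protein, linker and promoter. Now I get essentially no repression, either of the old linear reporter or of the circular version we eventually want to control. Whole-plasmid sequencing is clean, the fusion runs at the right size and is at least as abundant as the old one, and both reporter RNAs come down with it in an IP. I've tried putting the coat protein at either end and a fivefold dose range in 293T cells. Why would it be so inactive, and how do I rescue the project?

Most likely, the swap removed the recruitment activity that made your repressor work. DCP1A is a scaffold that gathers decapping and repression factors, including DCP2, EDC3, EDC4 and DDX6. DCP2 does the chemistry but is weak without its activators, so tethering it need not achieve much. If you also trimmed it, you may have lost its C-terminal EDC4-binding region. Your controls already argue against problems with expression, binding, orientation or dose.

I would stop optimising DCP2 and go back to DCP1A. Although a circle has no cap or tail, tethered DCP1A or the deadenylase CNOT7 can cut its protein output roughly tenfold. CNOT7 represses even when catalytically dead, so they probably recruit other repression or decay factors. The mechanism is unsettled, and you will need to check the strength with your IRES and hairpin positions.

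1. Put DCP1A into the compact backbone. If tenfold repression of the linear reporter returns, the effector was the problem. If only the original plasmid works, look at what else changed in the backbone.
2. Build a CNOT7 fusion alongside it. At 285 amino acids, it is about half the size of DCP1A.
3. Test both, plus coat protein alone as the negative control, against the linear and circular reporters with and without hairpins. Start with repressor to reporter plasmid ratios of 1:3, 1:1, 3:1 and 6:1, keep total DNA constant, and read at 24 and 48 hours. The hairpin-free controls will reveal nonspecific effects.
4. Check hits by junction-spanning RT-qPCR and ideally a northern blot. Less protein with unchanged RNA suggests translational repression. Circle plasmids also make linear RNA, whose repression can mislead you, so confirm with an RNase R-treated synthetic circle and the effector delivered as capped, tailed mRNA.

If both are weak, or you need the circle destroyed, try the human SMG6 PIN endonuclease domain. At roughly 180 amino acids it is compact, and one cut opens the circle to exonucleases. Include a nuclear export signal, remove any nuclear localisation signal, and make a catalytically dead PIN control. The TNRC6 silencing domain is another option, bearing in mind that its effect will depend on your IRES. The strongest fallback is Csy4 (Cas6f), with its recognition hairpin placed in the circle outside the IRES and coding region. It is as small as PIN and cuts efficiently without host partners.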